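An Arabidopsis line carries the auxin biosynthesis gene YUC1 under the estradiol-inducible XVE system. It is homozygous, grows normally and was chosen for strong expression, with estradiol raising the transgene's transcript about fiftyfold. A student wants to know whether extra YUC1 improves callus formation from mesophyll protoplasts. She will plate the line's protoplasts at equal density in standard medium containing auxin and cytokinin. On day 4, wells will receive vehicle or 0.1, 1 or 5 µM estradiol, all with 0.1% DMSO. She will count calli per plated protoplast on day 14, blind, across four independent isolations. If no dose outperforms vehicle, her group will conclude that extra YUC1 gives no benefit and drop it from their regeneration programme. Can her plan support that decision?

The decision rests on a negative result, so I need to know how a real benefit could be missed. DMSO and plating density are matched, counting is blind, and four isolations should reveal a large, consistent effect. The doses span fiftyfold, which looks reasonable provided the series starts from no extra YUC1.

Does it? Vehicle wells still carry the transgene. XVE can leak, and this line was picked for strong expression. Fiftyfold induction is only a ratio, so it doesn't tell me how the uninduced level compares with native YUC1 in mesophyll cells.

Normal growth is some reassurance, but an intact plant can transport surplus auxin away and buffer it across tissues. Protoplasts have lost that context, and wall removal and culture reshape transcription, possibly including the transgene's. A leak that is invisible in the plant could matter to a cell deciding whether to divide. I wonder whether auxin in the medium would swamp it, but supplied and internally made auxin needn't be interchangeable, which is the premise for trying YUC1 at all.

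If a little extra YUC1 helps, the vehicle wells could already have that benefit, from day 0 onwards. Induction on day 4 might then add nothing, or push auxin past its optimum. I'd see a flat or falling dose response, exactly as I would if YUC1 were useless. Every well contains the same line, so nothing in the plan separates those readings, and measuring transcript wouldn't tell me whether a leak affects callus formation.

The plan therefore can't justify dropping YUC1 as it stands. I'd add the non-transgenic parent to each isolation, with the same treatments, which also exposes any harm from estradiol itself. If the uninduced line beats the parent, YUC1 stays a candidate. If the line beats it under no condition, dropping this induction scheme is reasonable.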